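How much of what I detect did my own procedure make? Two readings have me asking.

When chemists attach fluorine-18 to a protected amino acid ester, the hot, basic mixture can also invert the molecule's handedness. The label goes on as planned, but some of the tracer is now the wrong mirror form.

When biologists amplify long and short splice variants together, unequal strands can anneal with a loop sticking out. These hybrids can lag on a gel and pose as new variants. The mechanisms differ, but each method converts good material into something else.

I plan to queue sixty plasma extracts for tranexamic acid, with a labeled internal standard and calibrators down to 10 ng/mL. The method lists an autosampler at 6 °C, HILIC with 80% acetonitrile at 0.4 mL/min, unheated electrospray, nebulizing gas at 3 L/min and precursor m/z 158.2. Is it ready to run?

I'm treating a reactive step as though it had one outcome, when competing outcomes would eat into the one I measure. My reaction vessel is the source, and my equivalent of the hybrid is drug joined to acetonitrile. A gel at least displays its extra bands. My single precursor would hide them, and I'd lose the low samples.

So it isn't ready. With this probe and eluent, generous gas and fast flow can send nearly all the signal to [M+ACN+H]⁺, even with hard drying. Cutting acetonitrile to 50% would ruin retention. Fortunately, I can use my side product, for perhaps a sixfold lower limit.

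I'll scan on-column at 75% acetonitrile and 0.1 mL/min, with nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. If the adduct wins, I'll switch to 199.3 → 95.1, follow the internal standard's adduct too, and validate at 10 ng/mL before loading samples.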